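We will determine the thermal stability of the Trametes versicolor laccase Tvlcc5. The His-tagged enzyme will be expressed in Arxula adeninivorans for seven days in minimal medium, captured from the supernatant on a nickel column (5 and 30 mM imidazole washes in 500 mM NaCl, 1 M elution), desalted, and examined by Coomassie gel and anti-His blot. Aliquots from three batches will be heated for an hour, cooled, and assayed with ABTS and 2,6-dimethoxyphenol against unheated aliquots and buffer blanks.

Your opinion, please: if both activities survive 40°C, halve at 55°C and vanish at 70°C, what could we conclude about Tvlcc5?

You could conclude that this recombinant Tvlcc5 is moderately thermostable. In the buffer used, it withstands an hour at 40°C, loses half its activity in an hour at about 55°C, and is completely inactivated within an hour at 70°C. Its one-hour half-inactivation temperature is therefore about 55°C, which is unremarkable for a fungal laccase.

The design supports that reading. Each heated aliquot is compared with unheated material from the same batch, so differences in yield, copper loading or the proportion of active enzyme largely cancel. Buffer blanks account for spontaneous substrate oxidation, and three batches show whether the behaviour is reproducible. Agreement between ABTS and 2,6-dimethoxyphenol makes a quirk of either assay unlikely.

The main thing to weigh is whether the activity belongs to Tvlcc5, since a host oxidase would have its own stability. To distort the curve, it would have to be secreted, stay on nickel through high-salt and 30 mM imidazole washes, and supply a large share of the activity on both substrates beside an overexpressed laccase. That is unlikely, and the gel and blot will show the purity and identity of the main protein. Desalting also removes the concentrated imidazole that might otherwise interfere with a copper enzyme during heating.

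Because the samples are cooled before assay, the measurement describes activity that is lost and not recovered on cooling. The 55°C figure should thus be reported as a half-inactivation temperature, which is distinct from a melting temperature or the optimum for catalysis. It also corresponds to a half-life of roughly one hour at that temperature.

Report residual activity for each substrate as the mean and standard deviation of the three batches, stating the buffer, pH, protein concentration and expression host. In practical terms, the enzyme is suited to hour-long use at 40°C as far as heat tolerance goes, and would not last at 70°C.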